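A vessel-tracing tool trained on chick chorioallantoic membrane and fundus photographs reports far more branch points than a person does in fluorescence images of mouse dorsal skinfold chambers. Expect up to about ten times the manual count, even when total vessel length is similar and the overlay looks only slightly overmarked. Neither of those signs validates a branch count. Your best bet is to count branches by hand.

The likely reason is that the tool traces very thick vessels as meshes and sometimes marks one junction repeatedly. It also traces artifacts as vessels. Its unfamiliarity with chamber images is one possible source of these errors, and image stitching or fluorescence contrast is another. Manual and automated counts are not a like-for-like comparison, because hand tracing leaves out capillaries that the tool may include, and the two methods identify junctions differently. These differences could explain part of the gap.

Decide beforehand which vessels count, especially whether capillaries do, and use one rater throughout, because even people trained together give systematically different counts. Trace the vessels, skeletonize the tracing, and count its junctions, allowing roughly twelve minutes per image. Manual counting is workable, though not proven more accurate. Automated length is also a workable readout once it agrees with your own tracings.

Anyone who wants to report automated branch counts from chambers or a new image type needs to check them first. Trace identical regions by hand in representative images from every group and compare branches and length separately, then inspect the overlay, widest vessels first, and tally junctions inside a lumen, duplicates, artifacts and misses.

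Automated counts are reasonable to use if they stay close to yours in every group, including the most densely branched images. Where false junctions dominate, retraining on chamber images is the first thing to try, followed by the same check on fresh images. Do not divide by ten or subtract a constant, because the ratio depends on who traces and the gap grows with the count. A treatment that widens vessels could also masquerade as increased branching.

This pattern holds for IKOSA CAM v3.2.0, without extra training, in untreated C57BL/6J chambers. Check before relying on other tools or on counts from treated vessels. In mouse retina, expect a milder branch excess along with missed vessels. The tool remains a reasonable choice for chick membrane images, where it agrees best with people, although its branch counts and lengths usually run high there.

By default, inspect the widest vessels first, have one person count chamber branches under a fixed rule, and use the tool only for length that you have checked against manual tracing.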